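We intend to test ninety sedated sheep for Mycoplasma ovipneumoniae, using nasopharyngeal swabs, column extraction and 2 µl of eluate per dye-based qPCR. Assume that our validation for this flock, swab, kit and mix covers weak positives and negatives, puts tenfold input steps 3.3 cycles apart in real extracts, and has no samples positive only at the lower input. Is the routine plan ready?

Best answer: Any enzyme test on biological material raises the question of whether other constituents are muting it. Enzymes that detect a diatom sugar polymer can fail in concentrated culture medium, possibly blocked by neighbouring polymers. Sheep nasal extracts can likewise inhibit qPCR, so that a 1:10 dilution finds severalfold more positives yet still misses most carriers.

Such inhibition would make the stronger input underperform, narrowing the gap between inputs or leaving positives only in the weaker one. Your validation shows neither, since 3.3 cycles is just what a tenfold difference in target should give. You are also using the richer, cleaner sampling site. Dilution would only lose weak positives, so run the 2 µl neat as planned, with your ordinary controls and melt check.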